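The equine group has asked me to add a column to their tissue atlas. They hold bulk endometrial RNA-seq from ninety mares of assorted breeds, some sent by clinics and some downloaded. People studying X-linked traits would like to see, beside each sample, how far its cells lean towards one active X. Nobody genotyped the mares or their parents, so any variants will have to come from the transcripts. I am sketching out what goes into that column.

Atlas users will take my number as a cell fraction, so I need grounds for calling it one. In several other mammals, a minority of public libraries have uneven alleles on autosomes as well as the X. Pooling, contamination or chimerism could be responsible, though nobody is sure. I don't know how often it happens in horses, and a precise, uniform X signal won't tell me, even after bias filtering. Each mare needs her own autosomal comparison.

That means three columns. I'll look up the two horse autosomes closest in length to the X and send all three chromosomes through one script, from variant calling onward, with no threshold changed.

The script will correct mapping bias, insist on ten reads from each allele and select the most deeply covered SNP per gene. It will discard positions where the reference fraction, averaged over mares, is below 0.40 or above 0.60. On the X, I also have to remove pseudoautosomal and escape stretches. I'll locate them using mares with a first-pass value of at least 0.70, marking megabase bins that average less than about 0.65. Both limits can come down if skewed mares are uncommon.

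For any chromosome retaining ten SNPs or more, each reference fraction r becomes x = max(r, 1 − r). Maximum likelihood on Normal(x; μ, σ) + Normal(x; 1 − μ, σ) then supplies μ, restricted to 0.5–1.

The decisive rule is that a mare with either autosome at 0.60 or above gets no cell fraction. Because that boundary comes from experience, I'll make sure our balanced autosomes really occupy 0.50–0.60. Graphing each chromosome against the other two will distinguish library-wide imbalance from a lone odd autosome. I exclude both kinds, as the X could be affected in either.

For everyone else, the legend will describe μ as the approximate share of sampled cells with the same active X, parent unspecified. It will add that values under 0.60 may be balanced, that X-only artifacts can slip through, and that highly inbred or almost wholly skewed mares are beyond this analysis.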